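It seems natural that an inhibitor dose which blocks one proteasome, a protein-degrading complex, should block others containing the same target subunit. But one subtype needs more PR-957, possibly because a neighbouring subunit alters the site. Its surviving activity is credited to something else, and the target's share is underestimated.

The general problem is that conditions chosen on the most responsive member of a family undercount the others. Replicates repeat that error faithfully.

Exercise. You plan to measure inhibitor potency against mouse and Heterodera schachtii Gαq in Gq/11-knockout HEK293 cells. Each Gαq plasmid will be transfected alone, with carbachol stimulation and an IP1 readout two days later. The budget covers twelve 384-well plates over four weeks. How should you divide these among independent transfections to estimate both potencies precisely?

Solution. The schedule assumes that conditions suiting the mouse protein, our responsive family member, also suit the worm protein. They may leave it at background, in which case no number of replicates will yield a potency.

Unlike the proteasome problem, this one may survive a higher dose. Nematode Gαq can ignore even 100 µM carbachol, and can remain unresponsive with either RIC-8A, a chaperone, or extra M3 receptor. The two can be jointly necessary, although laboratories' results conflict and you must check.

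Reserve three plates for three independent pilot transfections. Include the full mixture immediately, with 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish. Compare it with each helper alone and neither, all with Gαq-free controls. Once a mixture responds reproducibly, choose the carbachol dose from its curve and spread the remaining nine plates over at least three fresh transfections.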